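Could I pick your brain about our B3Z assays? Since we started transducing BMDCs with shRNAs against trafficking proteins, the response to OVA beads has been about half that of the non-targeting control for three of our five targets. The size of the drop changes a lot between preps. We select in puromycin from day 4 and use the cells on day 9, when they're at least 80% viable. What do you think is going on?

My best bet is a real knockdown effect whose size varies with transduction and the state of each BMDC culture. Two unaffected targets argue against a general effect of virus or puromycin, but don't exclude problems with individual hairpins. I'd consider these causes, in order:

1. Knockdown varies between preps. Puromycin survival doesn't guarantee good silencing, so use titred, single-use virus aliquots at matched MOI and blot each prep on day 9.

2. The cultures differ in composition or maturity. GM-CSF cultures mix DCs and macrophages, and virus and dying cells can activate them. Stain for CD11c, MHC II, CD86 and CD115, and keep the serum lot, density and harvesting consistent. Even at 80% viability, selection losses can differ greatly, so record yields, wash out puromycin and plate equal live cell numbers.

3. The assay is near saturation in some preps, shrinking the difference. Run three or four bead doses with about 50,000 DCs and 100,000 B3Z per well, use one bead batch, and read CPRG before it plateaus.

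4. The hairpins have off-target effects. Confirm each hit with a second hairpin or an shRNA-resistant rescue.

The quickest way to separate these is to split one prep between the bead titration, a SIINFEKL titration (about 1 pM to 10 nM), and flow cytometry for bead uptake, surface Kb and the markers above. A lower peptide response points to cell number, fitness or Kb. Lower uptake suggests a phagocytosis defect. If both are normal, the defect is probably in antigen processing or loading. Compare peptide responses on the rising part of the curve, since saturating doses hide differences.

Normalise to each prep's own control and plot the drop against knockdown, starting with any lysates you've saved. If they track together, you've probably explained the variability. If it stays noisy, sort on a fluorescent reporter instead of selecting, or try Cas9 RNP knockouts.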